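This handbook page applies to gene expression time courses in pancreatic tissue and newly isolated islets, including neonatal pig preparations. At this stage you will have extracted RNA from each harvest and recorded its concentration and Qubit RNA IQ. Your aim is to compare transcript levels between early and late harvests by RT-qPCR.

1. Log acinar carryover, the likely RNase source. Treat neonatal pig islet RNA from days 0 and 1 as degraded until cleared, because its RNA integrity number (RIN) is typically about 2 to 3.
2. **Obtain RIN by electrophoresis before reverse transcription.** IQ can pass RNA that barely amplifies. Without an instrument, confirm sharp 28S and 18S bands on a denaturing gel.
3. Compare only groups of similar, adequate integrity, since improving quality mimics induction. Accept 7 upward, be cautious from 5 to 7, and reject anything lower.
4. Graph raw reference Ct against RIN at equal input to verify that cutoff. Normalization may leave bias because transcripts break down unevenly.
5. Replace or omit failures, starting around day 3 if necessary. Essential early samples need short amplicons, which tolerate breakage better, and remain exploratory.
6. Use IQ alone only after checking it against RIN and Ct in your tissue, from intact to severely damaged RNA. The evidence is thin, and good samples cannot reveal missed failures.
7. Report exclusions and RIN per harvest so readers can judge the trend.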